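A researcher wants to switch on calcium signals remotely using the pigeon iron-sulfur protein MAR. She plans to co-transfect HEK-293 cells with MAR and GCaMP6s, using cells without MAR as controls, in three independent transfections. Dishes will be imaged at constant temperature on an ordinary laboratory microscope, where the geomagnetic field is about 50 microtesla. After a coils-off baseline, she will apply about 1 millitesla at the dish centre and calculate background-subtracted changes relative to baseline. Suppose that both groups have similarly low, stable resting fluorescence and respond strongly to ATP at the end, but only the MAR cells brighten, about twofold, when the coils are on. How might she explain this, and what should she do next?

The strong ATP responses show that both groups are healthy and can report a calcium rise, so the flat control trace is meaningful. Temperature is constant and both groups experience the coils, which ties the brightening to the combination of MAR and the applied field.

Could the Earth's field already be activating MAR at baseline? At 50 microtesla it is about a twentieth of the stimulus, and it is present throughout. Substantial activation should raise resting fluorescence in MAR cells or leave little room for a further response, yet they rest as low as controls and then double. Any small contribution would tend to reduce the measured change, so the coils-off baseline is sound and shielding is unnecessary.

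She can reasonably explain the result as a MAR-dependent rise in intracellular calcium triggered by the applied field, with the mechanism still unknown. Next, she should vary field strength and repeat on-off cycles to establish threshold and reversibility, then use calcium-free medium and store depletion to find where the calcium comes from.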